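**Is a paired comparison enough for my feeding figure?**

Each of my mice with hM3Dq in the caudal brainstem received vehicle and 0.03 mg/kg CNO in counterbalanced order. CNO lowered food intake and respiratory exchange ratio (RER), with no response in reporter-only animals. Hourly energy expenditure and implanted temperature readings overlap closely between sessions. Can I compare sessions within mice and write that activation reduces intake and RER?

**Best answer**

Intake and RER both fall when a mouse slips towards torpor, which strong hM3Dq activation can provoke at doses around 1 mg/kg. That state involves cooling and reduced expenditure, however, and your hourly records show neither at the dose you used. Go ahead with your analysis. Calculate each animal's CNO-minus-vehicle difference, compare those differences with the reporter-only group, and give confidence intervals. Your proposed sentence is fair as written. Put the temperature and expenditure traces beside the feeding panel so that readers can see them too.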